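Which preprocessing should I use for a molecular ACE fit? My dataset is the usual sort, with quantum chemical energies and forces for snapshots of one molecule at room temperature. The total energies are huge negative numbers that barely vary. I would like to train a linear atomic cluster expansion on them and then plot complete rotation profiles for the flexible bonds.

Such snapshots come from vibrations near minima, so they rarely constrain high barriers. There, your energy reference helps shape the prediction. Because ACE interactions vanish at separation, subtracting the mean implies that atomization costs nothing. Test errors improve slightly, but an unsampled barrier can become a dip.

Instead, compute ground-spin-state isolated atoms with your training settings and lock the one-body terms to those energies. Subtract their sum from each total, then fit the remainders and forces without centering or an intercept. The evidence is narrow, so verify one full rotation quantum chemically.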